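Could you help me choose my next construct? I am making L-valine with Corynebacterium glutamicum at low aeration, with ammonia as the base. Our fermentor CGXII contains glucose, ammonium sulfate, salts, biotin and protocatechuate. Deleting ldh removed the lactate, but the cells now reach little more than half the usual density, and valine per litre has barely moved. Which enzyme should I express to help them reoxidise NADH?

Try urea before cloning anything. Your recipe lacks it, and adding it can bring Δldh growth back to about the parent's level, so low density does not establish that you need another enzyme.

Divide titre by dry biomass at one shared time. Similar valine from fewer cells earns your mutant a place on the shortlist.

Next, grow both strains with and without 5 g/L filter-sterilised urea, keeping oxygen supply matched. Replicate this, since the benefit may not transfer to valine. If growth returns, compare both in urea-containing fed-batch on titre, yield and volumetric productivity.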